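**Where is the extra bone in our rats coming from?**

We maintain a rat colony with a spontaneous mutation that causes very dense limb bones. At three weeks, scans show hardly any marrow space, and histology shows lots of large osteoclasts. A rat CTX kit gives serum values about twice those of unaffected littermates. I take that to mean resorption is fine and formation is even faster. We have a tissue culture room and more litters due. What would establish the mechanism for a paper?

**Best answer**

First test whether those osteoclasts can excavate bone. Serum CTX can be two to three times normal when the cells barely resorb, probably because an expanded bone surface carries so many. Normalizing to TRAcP 5b is only supporting evidence, since some defects also suppress TRAP secretion.

The amounts below are mouse conditions, so confirm that they yield resorbing osteoclasts from your normal rats.

1. Use variation among normal animals to choose, in advance, the lowest mutant/control ratio you would accept as functional.
2. Harvest about six rats per genotype while the mutants are still well. Use spleens for both groups, because the mutants have so little marrow.
3. Plate one million splenocytes per well in mineral-coated 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Feed every other day for seven days.
4. Run longer cultures on bone slices and measure CTX in their medium, because coatings cannot test collagen digestion.
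5. Count multinucleated TRAP-positive cells in parallel wells. Remove the cells from assay wells with 10% bleach and measure resorbed area.
6. Divide resorption by osteoclast count for each rat, then calculate the mutant/control ratio and its confidence interval.

If osteoclasts form and the whole interval is under your cutoff, resorption is defective regardless of the serum. If it straddles the cutoff, add rats. If it is above the cutoff on bone, the cells are intrinsically functional, although something in the animal could still inhibit them. Your formation claim would then need its own evidence, such as calcein labeling. Few osteoclasts in culture would point to a differentiation problem.

Poorly developed ruffled borders or a weak acridine orange signal would corroborate a resorption defect. If you also see thick osteoid or cupped metaphyses, check serum calcium, parathyroid hormone, and gastric pH, because impaired stomach acid secretion can add rickets.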